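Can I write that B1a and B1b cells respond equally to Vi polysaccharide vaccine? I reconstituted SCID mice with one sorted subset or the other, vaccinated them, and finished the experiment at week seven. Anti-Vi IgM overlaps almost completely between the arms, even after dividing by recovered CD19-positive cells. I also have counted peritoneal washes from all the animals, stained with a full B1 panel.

You cannot say that yet, because your B1a arm may now contain both subsets. CD5 loss or expansion of a few contaminants can supply it with B1b cells, while the other arm usually changes little. That can erase a real difference, and a CD19 denominator lumps the two populations together.

Reopen your files and select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. Separate these by CD5, guided by a staining control and a wild-type wash. For both subsets in every animal, calculate number = live wash cells × fraction of live cells, and graph the numbers by arm.

Next, make two scatterplots, showing anti-Vi IgM against B1a number and against B1b number. Compute Spearman correlations and confirm that any trend also appears within arms. If IgM tracks B1b number in both, and better than it tracks total B1 number, CD5-negative cells are the likelier source. If each arm kept its original phenotype, your comparison is interpretable.

Not every lab sees this shift, and the evidence is slim, so verify it in your mice.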